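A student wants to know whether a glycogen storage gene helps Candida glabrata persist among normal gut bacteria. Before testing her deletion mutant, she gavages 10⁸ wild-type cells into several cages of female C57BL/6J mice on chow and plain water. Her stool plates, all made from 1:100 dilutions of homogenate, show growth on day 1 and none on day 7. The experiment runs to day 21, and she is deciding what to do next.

**What would a hasty verdict of clearance get wrong?**
Her dilution could hide carriers, whose cecal burden may be only about 10³ CFU/g. She should plate undiluted homogenates, including day 21 cecum, aiming to detect 200 CFU/g or less.

**Should she add antibiotics now?**
No. Disturbing bacterial competitors could conceal her mutant's defect.

**Could the yeast really be gone?**
Yes. Three-week carriage is documented from just one facility, and unexplained rapid clearance occurs elsewhere. She should verify inoculum viability and test the mutant only if most wild-type recipients plateau and remain positive through day 21.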